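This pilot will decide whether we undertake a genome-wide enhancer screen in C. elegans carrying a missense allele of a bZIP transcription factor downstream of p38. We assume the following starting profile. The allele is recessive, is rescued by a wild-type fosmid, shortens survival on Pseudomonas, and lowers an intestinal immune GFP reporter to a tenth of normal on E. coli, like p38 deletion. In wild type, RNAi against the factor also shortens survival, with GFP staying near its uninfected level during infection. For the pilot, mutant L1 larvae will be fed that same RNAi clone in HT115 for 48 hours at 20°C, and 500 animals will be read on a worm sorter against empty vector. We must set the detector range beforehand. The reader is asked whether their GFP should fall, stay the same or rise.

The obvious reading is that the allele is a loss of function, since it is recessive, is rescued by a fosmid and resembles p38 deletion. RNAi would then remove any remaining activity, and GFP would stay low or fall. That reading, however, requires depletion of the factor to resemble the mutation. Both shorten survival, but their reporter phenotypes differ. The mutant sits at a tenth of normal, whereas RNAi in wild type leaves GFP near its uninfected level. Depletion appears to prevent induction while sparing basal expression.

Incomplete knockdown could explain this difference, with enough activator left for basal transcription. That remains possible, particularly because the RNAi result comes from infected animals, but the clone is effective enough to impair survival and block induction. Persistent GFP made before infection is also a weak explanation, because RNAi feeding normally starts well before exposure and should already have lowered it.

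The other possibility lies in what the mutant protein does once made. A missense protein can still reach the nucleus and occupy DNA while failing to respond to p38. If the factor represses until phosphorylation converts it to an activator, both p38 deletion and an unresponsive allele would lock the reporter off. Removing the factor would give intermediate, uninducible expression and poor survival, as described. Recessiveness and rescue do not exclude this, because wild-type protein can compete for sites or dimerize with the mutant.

The two readings predict different outcomes for the pilot. If the mutant protein is merely a weak activator, removing it should leave GFP low or lower it further. If it is holding the reporter down, removing it should make the mutant resemble a depleted wild type, whose GFP sits near the normal uninfected level. The second reading accounts for the whole profile without requiring a knockdown that happens to block induction while leaving basal expression untouched, so it is the better forecast.

The pilot should be able to show that change. A single base substitution will not protect the transcript from a long RNAi trigger, and the intestine responds well to feeding. Over 48 hours from L1, growth and turnover should dilute the existing factor, while newly made GFP can accumulate without waiting for any old signal to decay.

GFP should therefore rise, probably severalfold. Since the mutant starts at a tenth of normal, full recovery of basal expression would be about tenfold. Confidence is fairly high in the direction, although the mechanism remains an inference and the size depends on knockdown efficiency. The detector should be set with stage-matched, uninfected wild-type reporter animals, leaving about threefold headroom above them while keeping the empty-vector mutants measurable at the bottom of the range.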